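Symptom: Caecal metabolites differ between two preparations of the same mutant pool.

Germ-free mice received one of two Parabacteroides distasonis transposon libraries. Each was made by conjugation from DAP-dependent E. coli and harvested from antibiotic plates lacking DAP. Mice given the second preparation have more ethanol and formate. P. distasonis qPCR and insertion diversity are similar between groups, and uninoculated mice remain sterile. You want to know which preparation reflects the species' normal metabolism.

Possible cause: Live donor may have persisted in one or both preparations. It usually tolerates the selecting antibiotic, and omitting DAP does not guarantee its death. E. coli produces ethanol and formate, and none of the checks above would detect it.

Diagnosis: Culture both outgrown inocula in air on agar with and without DAP. DAP-dependent colonies suggest donor, and DAP-independent ones suggest an escapee or an unrelated contaminant. Examine both groups of mice even if nothing grows. Use shotgun profiling or E. coli qPCR on stored caecal DNA, with germ-free, extraction-blank and donor-spiked controls. Confirm any signal through donor-specific markers and culture.

Remedy: If the donor is present, apply a separate counterselection that spares P. distasonis, then reassess purity and insertion diversity. Describe affected mice as having a mixed exposure, and state each species' load. Check whether ethanol and formate follow donor abundance, but do not treat a missing correlation as an all-clear. Establish the species' own profile with pure wild type or a library verified to be free of donor.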